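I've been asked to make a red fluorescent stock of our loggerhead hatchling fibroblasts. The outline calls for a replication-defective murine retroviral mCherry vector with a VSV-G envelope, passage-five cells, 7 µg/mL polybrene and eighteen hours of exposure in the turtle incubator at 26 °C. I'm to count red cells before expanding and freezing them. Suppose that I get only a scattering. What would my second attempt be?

Let me ask where each setting came from. The polybrene and exposure time were chosen for gene delivery, but the temperature is simply where the cells live. Yet during that step I'm also depending on proteins from quite a different animal. Proteins carry their temperature preferences with them, so a culture could look entirely content while the reaction I care about barely proceeds.

The visitors here are the vector's enzymes, which are adapted to a mouse. That is probably why delivery to loggerhead cells is low at 26 °C, though I can't call the mechanism established. If I just repeated the attempt with a new batch, I might fail twice, blame the cells, and found our stock on a handful of founders.

Would heat ruin them? I couldn't work that out from principles, but these particular cells are known to tolerate 12–20 hours at 37 °C. That doesn't justify keeping them there.

So I'll use one temperature for infection and another for growth. At biosafety level 2, each six-well culture at 40% confluence gets 2 mL of equal parts filtered supernatant and medium, with the same polybrene. The eighteen hours will be spent at 37 °C in humidified 5% CO₂, followed by fresh medium and a return to 26 °C. I'll count on days three and seven, tentatively hoping for a third, and compare the warmed cells' karyotype and morphology with the parents' before freezing.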